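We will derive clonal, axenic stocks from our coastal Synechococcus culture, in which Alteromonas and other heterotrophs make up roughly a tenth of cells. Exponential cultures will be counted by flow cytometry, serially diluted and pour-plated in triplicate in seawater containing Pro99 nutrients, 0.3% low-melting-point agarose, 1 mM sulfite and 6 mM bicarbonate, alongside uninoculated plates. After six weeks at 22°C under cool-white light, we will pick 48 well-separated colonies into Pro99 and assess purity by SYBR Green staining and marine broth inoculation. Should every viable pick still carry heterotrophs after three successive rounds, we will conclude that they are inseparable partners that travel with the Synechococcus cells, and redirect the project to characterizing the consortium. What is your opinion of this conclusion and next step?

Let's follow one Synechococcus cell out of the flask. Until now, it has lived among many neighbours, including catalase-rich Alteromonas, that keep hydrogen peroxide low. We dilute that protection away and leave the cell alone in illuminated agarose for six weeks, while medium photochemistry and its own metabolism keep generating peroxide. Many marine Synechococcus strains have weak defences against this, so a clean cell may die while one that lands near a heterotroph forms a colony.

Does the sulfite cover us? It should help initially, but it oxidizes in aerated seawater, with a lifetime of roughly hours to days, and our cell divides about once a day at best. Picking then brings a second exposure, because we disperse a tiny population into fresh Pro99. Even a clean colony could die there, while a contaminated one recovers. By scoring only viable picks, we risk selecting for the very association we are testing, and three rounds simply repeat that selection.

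But would a cell that survived alone stay alone? With one heterotroph per nine Synechococcus, most founders must start without a passenger. However, Alteromonas is motile, and 0.3% agarose is soft enough to swim through. Over six weeks it can probably reach even well-separated colonies, in every round, however well we control peroxide. Universal contamination would therefore not show that the partners travel together, and we should not redirect the project on it.

We need helpers close enough to remove peroxide but unable to reach the colonies, so we should plate on a membrane. First, cool our usual agarose medium to 35°C, mix in about 100,000 Alteromonas per mL and pour it. Next, dilute the culture to 500, 250 and 125 Synechococcus per mL. Lay a 0.2 µm polyethersulfone filter on the set agarose and immediately apply 10 µL spots, giving about five cells down to one per spot. Dry them completely in a flow hood for 30–60 minutes, since a wet film would let contaminants swim again. Seal and incubate upright for four to six weeks. Finally, pick separate colonies from the most dilute spots into only 200 µL, so the cells stay dense, and apply both purity tests, repeating them after scale-up.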